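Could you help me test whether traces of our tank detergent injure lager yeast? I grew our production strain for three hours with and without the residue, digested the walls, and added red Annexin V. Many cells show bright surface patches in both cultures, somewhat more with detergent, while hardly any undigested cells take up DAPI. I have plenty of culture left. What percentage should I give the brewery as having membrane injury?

Restain before giving a figure. Budding yeast can expose phosphatidylserine at old division sites without any injury, so your count may include tens of percent of healthy cells. Subtracting the control fails if detergent shifts the proportion of mothers or wounds cells that already stain.

1. Digest both cultures gently with Zymolyase in buffered 1.2 M sorbitol, keeping bud scars visible.
2. Apply Annexin V for 20 minutes, then Calcofluor white, and image through whole cells.
3. Reject patches on chitin rings, which are scars. Retain those on chitin spots, since wounds collect chitin too.
4. For each culture, report 100 × (cells with a patch outside scars) / (cells scored). Tally lysed or uniformly stained cells separately.

Evidence for the scar signal is limited, so check that control patches in your lager strain mostly sit on rings.

Low DAPI uptake may reflect fast, calcium-dependent resealing. Give undigested cells 15 minutes in DAPI with nothing, detergent, 20 mM EGTA, or both. Strong uptake only with both supports wounding, although EGTA may itself sensitize cells.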